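In cultured pre-osteoblasts, the diol can reverse the effect of α-ketoglutarate (AKG) polyester particles: 1,10-decanediol particles can strongly lower alkaline phosphatase (ALP), an early differentiation marker, whereas 1,8-octanediol particles raise it. Choosing decanediol for slow release can therefore make AKG look useless. Decanediol particles can also increase cytokine expression in lipopolysaccharide-stimulated macrophages, where octanediol particles change little.

Hydrolysis releases about one diol per AKG, so the diol is always part of the dose. Free decanediol impairs pre-osteoblast proliferation at concentrations where octanediol has little effect. Released diol may therefore explain the ALP loss, although intact particles or synthesis residues could instead be responsible.

To make osteogenic particles:

1. Melt 1 g of AKG with 1 g of octanediol. Stirring at 120 °C under vacuum for 36 hours is workable.
2. For more ALP and mineralization, include 1 g of 6 kDa polyethylene glycol (PEG) in the melt. Too much makes the polymer water-soluble. Decanediol-PEG particles can fail to raise ALP even when more hydrophilic than octanediol-PEG ones, so hydrophilicity alone is a poor guide.
3. Precipitate the plain polymer from dichloromethane into methanol, or the PEG copolymer from methanol into water.
4. Emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol by probe sonication for 2 minutes. Stir overnight in 50 mL of 1% polyvinyl alcohol to evaporate the dichloromethane, then collect and wash. Compared with homogenization, sonication gives roughly tenfold smaller particles and more ALP at half the dose or less, but collection takes 16,000 × g rather than 1,000 × g.
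5. Titrate around 20 µg per well for plain particles or 30 µg for PEG particles in 24-well plates.

The reversal is known for roughly 1 µm particles in mouse MC3T3-E1 cells, and could change with cell type or polymer purity. For similar osteogenic particles, default to octanediol, although any cost in release duration isn't established. Small octanediol-PEG particles improve mouse cranial bone repair alongside BMP2 or as a pretreatment for transplanted marrow stem cells, but a benefit alone isn't established.

Before committing to another diol, compare its particles with size-matched octanediol particles in your target cells at 20, 60 and 120 µg/mL. Measure viability and ALP per cell on day 7, including untreated, PLGA-particle and free-diol controls, the last at the full-hydrolysis concentration. Confirm promising candidates with mineralization and macrophage cytokines.

Choosing by release rate is right among diols whose particles are already tolerated and active. Keep a candidate diol if its particles match octanediol's for viability and function. If only its particles do harm, repurify and retest. If the harm persists, or the free diol is harmful too, use octanediol.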